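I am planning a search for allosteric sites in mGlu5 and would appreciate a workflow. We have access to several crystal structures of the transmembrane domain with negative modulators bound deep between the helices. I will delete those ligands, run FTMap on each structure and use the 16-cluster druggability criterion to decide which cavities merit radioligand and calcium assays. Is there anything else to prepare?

The deep mGlu5 pocket is the detail to watch. It binds potent modulators, yet it can score under 16, and both FTMap and FTSite can miss it. Your criterion was set for soluble proteins, whereas real GPCR pockets sometimes collect only about ten clusters.

Run both programs on each seven-helix domain and judge positions within that structure. Accept pockets with FTMap hot spots numbered 0 to 2 or a top-three FTSite match. Pool the counts of hot spots under 5 Å apart in every pocket, sort again, and admit any new top-three entries. Pooling aids some known sites, but nobody should assume it finds new ones. Exclude lipid sites. The glutamate site is already outside your domain.

Map a druggable soluble control too, and review your setup if it misses 16. If only the modulator pocket falls short, you have shown that the cutoff is unsafe, without learning why.

Wherever both programs leave the deep pocket outside their top three, add another method. Keep that known site and assay it along with the shortlisted cavities.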